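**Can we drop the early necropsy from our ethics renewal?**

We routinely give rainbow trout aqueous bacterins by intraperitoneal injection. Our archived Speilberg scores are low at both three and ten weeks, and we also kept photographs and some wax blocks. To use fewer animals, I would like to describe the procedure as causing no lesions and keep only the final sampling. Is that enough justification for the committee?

Your numbers were produced by people grading chiefly adhesions. Their scale admits pigment only at grades 5–6, so trout with pigment alone, which aqueous bacterins can readily cause, still scored low. Fluid and microscopic fibrin would also have escaped them.

For now, write: "Adhesions were absent or minimal at both samplings. Pigmentation, fluid accumulation and microscopic lesions were not separately assessed."

Next, revisit the photographs. Wherever the fat beneath the injection site is visible, assign pigment its own grade (0 none, 1 single, 2 moderate, 3 extensive), and do likewise for visible adhesions. Look for distended bellies, although pictures cannot exclude fluid. Have the blocks stained with hematoxylin and eosin, plus martius scarlet blue for fibrin. Tabulate affected/examined fish against uninjected and buffer controls from the same dates, since these findings can occur without vaccine.

Keep week three until you have checked this in fresh fish. Swelling and some pigment may be gone by week ten, although that timing has little evidence behind it. Tell the committee that the welfare significance of small spots is unknown.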